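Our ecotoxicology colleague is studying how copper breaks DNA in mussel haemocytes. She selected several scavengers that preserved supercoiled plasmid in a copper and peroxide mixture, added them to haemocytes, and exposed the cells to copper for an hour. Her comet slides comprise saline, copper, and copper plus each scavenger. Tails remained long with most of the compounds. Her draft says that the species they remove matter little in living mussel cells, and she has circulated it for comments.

The draft needs one more set of slides before that claim can be judged: haemocytes given each scavenger without copper. At present, long tails could come from the metal or from the supposed protectant.

Success on plasmid offers no assurance, since purified DNA lacks the membranes, metabolism and nucleases through which a reagent might do harm. The effect can be large. Carboxy-PTIO shields plasmid from cold plasma, but can alone push lymphocyte comet scores to about 60%, where they stay after exposure. That figure has a thin basis, and the compound seems harmless or protective in some other systems, so she needs to see how her own reagents behave in haemocytes.

I recommend starting with each scavenger and solvent on unexposed cells, copying the planned concentration, embedding, time and temperature, with saline and a peroxide positive control alongside. Wherever damage exceeds saline beyond replicate scatter, she should use less compound or a shorter incubation, then verify that it still protects plasmid. If she cannot satisfy both requirements, she needs another compound.

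Next she should compare each acceptable scavenger with its vehicle at zero and several copper exposure times, holding total scavenger contact constant. She needs at least three independent experiments, with scores below the assay's ceiling.

The raw curves should be inspected before any arithmetic. One that begins high and stays level points to the reagent. One that begins normally and climbs slowly shows protection. Only one that tracks the vehicle throughout justifies asking about poor entry, depletion or an irrelevant species.

Where starting values are low and alike, she can calculate protection as 1 − (S − S₀)/(V − V₀), using exposed scavenger and vehicle scores, S and V, and their copper-free counterparts, S₀ and V₀. Applied to a high, flat curve, this would falsely give full protection. Any species she identifies also needs support from an unrelated scavenger or direct detection, as few scavengers are specific.

For now, the draft should call the cellular roles undetermined, mention possible reagent damage, and confine the plasmid findings to naked DNA.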